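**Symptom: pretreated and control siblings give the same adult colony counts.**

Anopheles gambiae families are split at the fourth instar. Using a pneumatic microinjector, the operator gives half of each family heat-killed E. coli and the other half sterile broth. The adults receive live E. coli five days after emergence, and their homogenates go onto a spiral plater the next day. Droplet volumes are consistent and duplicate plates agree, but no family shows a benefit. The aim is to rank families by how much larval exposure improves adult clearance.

**Likely cause:** The stimulus apparently has to last through metamorphosis. Killed cells can be degraded and may do no more than the wound does. Live E. coli can reduce adult loads by more than half.

**Remedy:**

1. Switch to fresh, live, tetracycline-sensitive laboratory E. coli. Calibrate the pulse to 69 nL and plate each inoculum to confirm about 34,000 colony-forming units per larva.
2. Retain broth and killed-cell siblings, and add untreated ones.
3. Give another group 1 µm carboxylate-modified microspheres at 0.2% solids in PBS. These persist without infecting.
4. Challenge with tetracycline-resistant E. coli and spiral-plate on tetracycline after 24 hours, which excludes the larval strain.
5. Compare treatments within families, accounting for sex and its interaction with treatment.
6. Check unchallenged siblings for surviving bacteria on plain agar and for raised hemocyte counts. Either finding indicates transstadial immune activation rather than strict priming.

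**If the problem remains:** When both live cells and beads fail, check delivery first. The persistence explanation has limited support, so keep the comparison groups in later runs.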